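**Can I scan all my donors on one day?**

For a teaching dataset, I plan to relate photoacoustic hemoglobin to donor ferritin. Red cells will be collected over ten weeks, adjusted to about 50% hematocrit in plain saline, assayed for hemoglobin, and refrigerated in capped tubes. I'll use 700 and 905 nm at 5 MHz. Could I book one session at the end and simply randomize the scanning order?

**Best answer**

Your samples will wait for unequal times, during which their structure can change while their composition stays put. For light-based measurements of turbid material, that can matter: an absorber may give a different signal after leaking from its carriers, perhaps because the sample scatters less.

Red cells keep poorly in plain saline. Early donors will probably have more lysis and read lower, and you could attribute a storage difference to their biology. Shuffling the scanning order leaves storage age untouched.

A capped tube keeps its hemoglobin, but it doesn't keep its near-infrared amplitude. Apparent hemoglobin follows intact-cell hematocrit, so a 50% suspension with 30% lysis reads like one in the mid-thirties.

Book short sessions and scan each sample on its collection day, recording spun hematocrit and holding geometry and normalization constant. If you also want stored readings, keep that fresh value as the baseline and make same-donor standards with 0–30% clarified lysate that day. The calibrated fractional decline then estimates lysis. Without the baseline, the scan cannot distinguish a damaged sample from one that began with fewer cells.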